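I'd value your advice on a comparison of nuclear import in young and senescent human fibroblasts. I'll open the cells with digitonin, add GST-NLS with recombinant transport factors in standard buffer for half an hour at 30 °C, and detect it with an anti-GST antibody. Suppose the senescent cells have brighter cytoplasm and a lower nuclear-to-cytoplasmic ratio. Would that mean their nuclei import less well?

Calling that an import defect could mistake cytoplasmic background for failed transport. Extra staining outside the nucleus lowers the ratio even when nuclear uptake is identical.

In semi-permeabilized HeLa cells, immunostained GST-NES-NLS can give such background, probably by clinging to cytoplasmic remnants. Including 0.01% Triton X-100 in the transport mix lowers it, and the nuclei still accumulate cargo and exclude antibodies. Your cells, cargo and warmer incubation differ, so treat the background as a risk and test the remedy as follows.

1. Load both young and senescent cells in three mixes: your standard one, one with 1% BSA and one with 0.01% Triton. Use the full 10 mg/mL of BSA. In HeLa cells, Triton has a slight edge by eye.

2. Stain and image everything alike, including no-cargo controls. Record nuclear and cytoplasmic intensities separately. You want the cytoplasm to dim while the nuclei hold their signal, but don't demand a black cytoplasm.

3. Take extra coverslips of both populations through the whole half hour at 30 °C. Fix them and stain for PARP, skipping the usual detergent step. Nuclei exposed to 0.01% Triton should be unstained, and those in a 0.25% control should stain.

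4. That only tests exclusion of something as large as an antibody, so give unfixed cells a cargo-sized fluorescent dextran too. If it enters nuclei only with Triton, reduce the dose or use BSA. If it enters without Triton, resolve that leakiness before interpreting import.

5. Choose one mix for both populations. Keep Triton if it lowers background and passes both barrier tests. Stay detergent-free if background is negligible or Triton doesn't help.

Then repeat the comparison in that mix. If the ratio gap closes while nuclear signals match, attribute the original gap to background. If intact senescent nuclei still accumulate less cargo against a low background, pursue the import defect.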